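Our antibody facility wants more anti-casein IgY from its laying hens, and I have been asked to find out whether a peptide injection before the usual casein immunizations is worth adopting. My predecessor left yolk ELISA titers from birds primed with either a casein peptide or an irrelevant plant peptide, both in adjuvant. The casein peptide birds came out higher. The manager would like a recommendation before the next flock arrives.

These titers show a difference, but I cannot tell which birds moved. An irrelevant peptide can depress later antibody responses to around a third, despite lacking homology and appearing immunologically silent after priming. That rests on limited mouse evidence, so hens need their own check.

I will run both peptides again beside hens primed with only adjuvant, giving everyone the same casein schedule, and compare log titers. Priming earns a recommendation only if the casein peptide outperforms both groups. If it merely equals adjuvant while the plant peptide trails, our control lowered the yield.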